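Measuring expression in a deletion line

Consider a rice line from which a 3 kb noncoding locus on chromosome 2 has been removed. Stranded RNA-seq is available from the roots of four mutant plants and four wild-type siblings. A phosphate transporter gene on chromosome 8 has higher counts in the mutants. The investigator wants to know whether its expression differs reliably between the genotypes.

Gene counts arise from reads overlapping annotated exons, wherever the RNA began. When a deletion removes a terminator on either strand but spares its promoter, an extended transcript can enter a neighboring gene, so changes beside a deletion call for strand-specific coverage plots. This transporter lies on another chromosome, beyond the reach of any such extension. The usual analysis therefore applies. Normalize for library size, test genotype with a negative binomial model, and report the fold change and adjusted p-value, without claiming that the locus regulates the transporter directly.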